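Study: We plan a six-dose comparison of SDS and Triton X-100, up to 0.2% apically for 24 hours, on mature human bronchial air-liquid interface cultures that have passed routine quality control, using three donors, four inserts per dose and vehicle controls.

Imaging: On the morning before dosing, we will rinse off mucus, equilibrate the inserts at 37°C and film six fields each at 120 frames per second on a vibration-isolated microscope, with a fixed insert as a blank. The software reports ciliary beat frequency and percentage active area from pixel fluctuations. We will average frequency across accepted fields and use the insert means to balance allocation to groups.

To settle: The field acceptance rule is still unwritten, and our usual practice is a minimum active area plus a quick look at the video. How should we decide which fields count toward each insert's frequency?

These videos are taken before any detergent goes on, and their job is to help us spread comparable inserts across the groups. An active area cutoff could mislead after SDS or Triton, because it would discard the most damaged fields and leave the survivors to represent the insert. At baseline, in mature cultures that have passed quality control, a quiet field is most likely just a sparsely ciliated patch. It has no reliable frequency to contribute, and excluding it cannot hide a treatment effect that has not happened yet.

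The recording itself leaves us plenty of room. At 37°C we expect beating at roughly 8 to 20 Hz, so 120 frames per second gives six to fifteen frames per beat, and aliasing is not a realistic concern. Cooling could shift frequency appreciably, but we are equilibrating the inserts. Vibration or lamp flicker could make still pixels look active, but the microscope is isolated and the fixed insert would reveal either. Rinsing removes most of the mucus that could slow or obscure the cilia, and any remaining debris, drift or poor focus should be obvious in the quick look at the video.

Losing an occasional field also costs very little. If fields within an insert have a standard deviation of about 1.5 Hz, averaging six gives a standard error near 0.6 Hz, and averaging four gives about 0.75 Hz. Even if a sparse field beats 2 Hz slower than its neighbours, including or excluding it moves the insert mean by only about a third of a hertz. That might swap two similar inserts in the allocation order, but it is unlikely to unbalance the groups. The exact cutoff should therefore make little difference, and we can be quite confident that a more elaborate rule would not improve the allocation.

We should go ahead with our usual practice. We will write down that a field counts if it meets our customary minimum active area and the video shows beating cilia in focus, then average the accepted fields for each insert.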